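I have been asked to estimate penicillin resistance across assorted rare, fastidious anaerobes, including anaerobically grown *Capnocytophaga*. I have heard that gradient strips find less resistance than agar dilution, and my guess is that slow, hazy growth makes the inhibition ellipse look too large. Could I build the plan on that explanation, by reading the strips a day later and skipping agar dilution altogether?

I can rely on the gap, but not on my explanation. Across this sort of mix, strips miss about half of the resistance found by agar dilution, and the cause is unknown. Slow or hazy growth may make strips read low. However, agar dilution may read high if haze is scored as growth or penicillin decays during incubation. Suspension fluid and reading time can also differ between the methods. An extra day is therefore no assured fix.

To use late-read strips alone, I would have to run both methods from one suspension with the same reading time, including known resistant isolates. I would need at least 90% agreement both in category and within one doubling dilution, with at most 3% of reference-resistant isolates missed.

That requires agar dilution anyway, and it remains the accepted reference whatever the cause proves to be. I will treat my strip rate as a probable underestimate, retest the strip-susceptible isolates by agar dilution at the same breakpoint, and report the resulting rate with the method named.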